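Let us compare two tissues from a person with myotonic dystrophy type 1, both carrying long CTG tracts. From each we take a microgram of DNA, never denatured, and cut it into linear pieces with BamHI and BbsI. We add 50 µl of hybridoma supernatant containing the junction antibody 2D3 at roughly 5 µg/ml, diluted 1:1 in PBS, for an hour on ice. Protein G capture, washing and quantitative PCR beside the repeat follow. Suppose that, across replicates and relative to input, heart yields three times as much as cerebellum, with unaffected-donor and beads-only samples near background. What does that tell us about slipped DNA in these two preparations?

Let's work backwards from the PCR. It counts flanking sequence on fragments retained by an antibody that recognises DNA junctions. Because we amplify beside the repeat and normalise to input, poor amplification through long CTG tracts shouldn't create the difference. The beads-only result argues against sticky DNA, and the unaffected donor argues against binding to the flanks.

Could we get this signal if no slipped DNA were there beforehand? The antibody would have to create or trap junctions in properly paired repeats, perhaps more readily in longer ones. The unaffected donor can't exclude that, since it lacks a long tract. But slipping requires opening and misaligning a substantial stretch of stable, GC-rich duplex. Our DNA was never denatured, cutting has removed the supercoiling that could drive extrusion, and the incubation is only an hour on ice. We also have just roughly 10–20 nM antibody. It can hold an existing junction, but it has little opportunity to catch new ones under these conditions. Without pre-existing structures, we would expect both tissues to be near background.

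Could capture distort the comparison? We have roughly a trillion antibody molecules against about 150,000 expanded alleles, so the target won't exhaust the antibody. However, heart often carries longer expansions than cerebellum, and a fragment with several junctions may survive washing better than a fragment with one. That could affect the size of the ratio, but it would still reflect more slipped structure per fragment.

We can therefore conclude that the heart preparation contains more slipped DNA at this locus, with about three times the fraction of fragments recoverable through their junctions. Those structures very probably existed before we added the antibody. The ratio doesn't mean exactly three times as many slip-outs, or a higher density per repeat, and it describes the extracted DNA without establishing the amounts in living tissue.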